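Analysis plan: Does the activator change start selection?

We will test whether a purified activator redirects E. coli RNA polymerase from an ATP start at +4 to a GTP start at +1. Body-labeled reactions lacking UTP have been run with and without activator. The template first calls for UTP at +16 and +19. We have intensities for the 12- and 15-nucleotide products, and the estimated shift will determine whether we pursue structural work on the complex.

The outcome will be the change in upstream share after subtracting read-through. Raw intensities cannot establish redirection, because a +4 transcript that escapes the first stop ends at 15 nucleotides too. An activator that merely encouraged this escape would appear to move the start.

We will therefore measure r, the 15-mer to 12-mer ratio with γ-32P ATP, separately with and without activator. Conditions will match the body-labeled reactions, with no phosphatase. Inactive-polymerase controls will check for kinase activity, and parallel γ-32P GTP reactions will seek direct evidence of +1 initiation.

For each condition, S will be the body-labeled 12-mer signal per labeled phosphate, and L the 15-mer signal. We will calculate D = S(1 + r) and U = (L − rSn)/m, with n and m the labeled phosphate counts of the escaped and upstream RNAs. The share U/(U + D) assumes similar turnover and negligible extension beyond the second stop.

If end labeling is uninformative, each share will be given as a range from zero to its apparent value, and we will not claim a shift.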